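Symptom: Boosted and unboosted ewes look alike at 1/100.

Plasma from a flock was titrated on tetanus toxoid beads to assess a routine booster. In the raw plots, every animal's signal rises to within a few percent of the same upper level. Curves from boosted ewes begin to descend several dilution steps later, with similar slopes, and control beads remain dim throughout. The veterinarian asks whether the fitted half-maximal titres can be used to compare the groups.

Action: Yes, compare the groups using their log EC50 titres. The concern with such titres arises when individual plasmas have widely separated plateaus, since a midpoint ignores how high its curve climbs. Curve area or a single-dilution signal would then preserve the missing information.

These ewes all reach one upper level before any rescaling, so there is no meaningful height difference to lose. Their responses differ in horizontal position, which is exactly what EC50 measures. The 1/100 wells look alike because they sit on the shared plateau. Continue with the planned analysis.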